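Markers earn their names in particular settings, and elsewhere may select cells that nobody examined. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts whose regeneration is blocked by a metalloproteinase inhibitor, however, the additional positive cells lack a fibroblast reporter. A change in some other population is thus easily read as a change in fibroblast behaviour.

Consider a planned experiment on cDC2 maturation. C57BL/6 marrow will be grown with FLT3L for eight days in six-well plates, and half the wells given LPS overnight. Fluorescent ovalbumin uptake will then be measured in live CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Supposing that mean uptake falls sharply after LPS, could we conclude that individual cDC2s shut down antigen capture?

The inference requires the markers to select only cDC2s in both conditions. Otherwise, as in the fish heart, the comings and goings of a second population masquerade as a response of the first. Here the gate corresponds to the actin stain, and the second population consists of CD115+ CX3CR1+ precursors. These can constitute half the untreated gate, capture antigen far more avidly than cDC2s, and prime T cells poorly. Because LPS depletes them, mean uptake could fall without any cDC2 changing its rate. The conclusion would therefore be unsupported.

Functional cDC2s in these cultures should be defined as CD115− CX3CR1−. Stain cold, place both boundaries with fluorescence-minus-one controls, and use CD83 to distinguish mature cells from immature ones. Measure one-hour uptake at 37°C against 4°C in each subset, and tabulate subset frequencies with and without LPS. Only a decline among the double-negative cells supports reduced capture by cDC2s.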